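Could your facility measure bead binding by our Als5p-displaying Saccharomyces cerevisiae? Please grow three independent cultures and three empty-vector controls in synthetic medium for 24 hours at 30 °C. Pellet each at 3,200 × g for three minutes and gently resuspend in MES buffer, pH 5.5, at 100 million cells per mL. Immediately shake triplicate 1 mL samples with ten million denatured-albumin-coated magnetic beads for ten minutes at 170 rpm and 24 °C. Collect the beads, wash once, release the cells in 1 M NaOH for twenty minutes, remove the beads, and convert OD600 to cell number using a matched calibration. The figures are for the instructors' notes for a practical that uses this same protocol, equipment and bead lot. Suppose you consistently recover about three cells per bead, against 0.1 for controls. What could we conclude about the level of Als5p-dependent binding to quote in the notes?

Three cells per bead amounts to thirty million cells recovered from the hundred million offered, against one million for the controls. The cell supply is therefore not exhausted, and the difference is far larger than ordinary pipetting error. Nonspecific sticking and carryover of free cells through the single wash should also occur with the empty vector, so they can explain little of the signal. Agreement among three independent cultures makes one unusual preparation an unlikely explanation.

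Sodium hydroxide can change how cells scatter light, but a matched calibration accounts for that, and the beads are removed before reading. The controls will give a low optical density, where a small blank error matters proportionally more. That could move the thirtyfold ratio considerably, yet even doubling the control value would only reduce the difference from 2.9 to 2.8 cells per bead.

The meaning of the count deserves more thought. Als5p makes cells adhere to one another as well as to denatured protein, so some recovered cells may be held by their neighbours without touching a bead. Its adhesion also responds to mechanical force, and pelleting, resuspension and shaking could all influence the level reached. Would either effect make the quoted figure misleading? It could if the number were presented as direct attachment, or as the behaviour of undisturbed cells. Here, however, it tells instructors what to expect from the same protocol, equipment and bead lot. Whatever aggregation and handling contribute at the facility, they should also contribute in class. Adding a rest period or dispersing the clumps would yield a figure for an assay the students will not perform.

The measurement should go ahead as written. Given the supposed results, the notes can state that this protocol recovers about three cells per bead against about 0.1 for controls, so that roughly 2.9 cells per bead, or nearly all the binding, depends on Als5p. Confidence in that dependence is high, and the level is a sound expectation for the practical, although individual students' results will probably scatter more widely.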